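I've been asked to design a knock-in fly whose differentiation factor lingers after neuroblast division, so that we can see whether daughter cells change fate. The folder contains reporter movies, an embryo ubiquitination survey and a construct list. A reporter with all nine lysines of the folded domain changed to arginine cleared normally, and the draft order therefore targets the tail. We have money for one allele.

I can't choose the allele yet. Among those nine changes could be one that stabilizes the protein, with its effect canceled by the rest. That is only a possibility, but reporters can test it. I'll take the survey's best sites, including those inside the domain, and mutate them individually and as one small set. I'll also compare levels with wild type before clearance starts. A faint nine-site mutant would make its disappearance even less informative, while a bright one wouldn't settle matters. The knock-in gets the smallest change that reproducibly persists.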